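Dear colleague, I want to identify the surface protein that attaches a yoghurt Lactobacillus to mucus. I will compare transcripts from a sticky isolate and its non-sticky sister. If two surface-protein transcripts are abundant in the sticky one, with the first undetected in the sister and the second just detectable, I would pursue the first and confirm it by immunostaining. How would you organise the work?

Pursue both, since neither exclusivity nor staining demonstrates adhesion. In one cultured malaria line, the exclusive variant stains nearly all mature infected cells, yet the adhesin is one weakly transcribed in non-adherent parasites. That may not carry over to bacteria, so check your isolate directly.

Measure each purified candidate's mucus binding against binding and non-binding controls. Then compare antibodies to each for blocking attachment, including irrelevant and non-immune IgG. Keep any binder even if blocking fails, and drop a candidate that fails both tests when the other passes.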